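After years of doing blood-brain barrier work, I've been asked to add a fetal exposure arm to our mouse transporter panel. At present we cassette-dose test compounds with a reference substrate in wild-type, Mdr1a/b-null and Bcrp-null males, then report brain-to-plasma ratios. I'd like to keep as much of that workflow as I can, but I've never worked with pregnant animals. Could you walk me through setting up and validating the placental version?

Keep your strains, cassette and bioanalysis, and swap the males for timed-pregnant dams mated within genotype. Maternal brain then remains your built-in control. Pair overnight, call the plug morning E0.5, and confirm pregnancy by a gain of about 2 g or more by E10.5. Mate roughly twice the number you need.

Dose at E15.5, typically at 1 mg/kg per compound intravenously. Pilot 0.5, 1 and 4 hours, since fetal levels lag. Collect maternal plasma and brain, placentas and fetuses. Decapitate fetuses promptly, keep them clear of maternal blood and amniotic fluid, and homogenise head and body together. Report fetus-to-maternal-plasma ratios relative to wild type. The litter is your experimental unit, so pool three or four fetuses from each of six to eight dams per group.

Validate with paclitaxel for P-gp and glyburide for Bcrp, confirm that cassette and single dosing agree, and check that elacridar moves wild types towards the nulls. Expect much smaller effects than in brain. Digoxin, though excellent there, shifts only about twofold or less, making it a weak reference. Mouse placental P-gp lies between two syncytial layers, and narrow, poorly membrane-permeable drugs probably bypass it through the gap junctions joining them. Similar test compounds may look negative yet still be effluxed by the single-layered human placenta, so check them against maternal brain.

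For borderline compounds, cross heterozygotes and genotype each fetus. The placental barrier carries the fetal genotype, so you can compare littermates under identical maternal exposure. If timing dominates the ratios, use minipump infusion, and if you need fetal plasma or brain, move to E17.5 for easier sampling. Correct plasma ratios for protein binding, since fetal albumin is low and rises with gestation.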